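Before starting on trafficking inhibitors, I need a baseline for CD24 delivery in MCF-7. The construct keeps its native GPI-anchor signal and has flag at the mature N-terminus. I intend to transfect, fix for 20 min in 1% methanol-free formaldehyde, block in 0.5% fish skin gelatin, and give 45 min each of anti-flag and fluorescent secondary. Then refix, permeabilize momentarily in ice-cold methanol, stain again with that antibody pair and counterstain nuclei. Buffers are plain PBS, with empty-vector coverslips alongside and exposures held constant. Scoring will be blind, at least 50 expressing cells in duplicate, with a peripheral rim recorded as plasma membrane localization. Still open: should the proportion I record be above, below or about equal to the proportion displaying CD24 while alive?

Both staining rounds use the same fluorophore, so after methanol, CD24 just beneath the membrane could look like CD24 outside it. To inflate my count, though, that pool would have to form a convincing rim in cells with no surface CD24. Undelivered GPI-anchored protein sits within the ER, Golgi and vesicles, which look reticular, perinuclear or punctate, so false rims should be rare in untreated cells. Real surface CD24 is labelled and then refixed with its antibodies before methanol, so true rims should survive. I expect the recorded proportion to be about equal to the proportion of expressing cells displaying CD24 while alive, and I'll use it as my baseline.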